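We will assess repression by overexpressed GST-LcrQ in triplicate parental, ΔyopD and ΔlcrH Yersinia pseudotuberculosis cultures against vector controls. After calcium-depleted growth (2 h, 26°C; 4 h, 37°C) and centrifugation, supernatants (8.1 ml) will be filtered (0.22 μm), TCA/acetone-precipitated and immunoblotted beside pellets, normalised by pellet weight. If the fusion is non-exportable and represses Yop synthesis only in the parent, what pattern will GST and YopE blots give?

Calcium depletion at 37°C induces Yop synthesis and opens the type III secretion system. The pellet reports protein retained in the bacteria, while the precipitated supernatant reports protein released over the incubation. Reduced synthesis lowers YopE in both fractions, whereas a block confined to export leaves YopE in the pellet. Normalising by pellet weight allows for differences in growth between strains.

Could cytoplasmic fusion reach the supernatant and look secreted? Centrifugation followed by 0.22 μm filtration removes intact cells, so this would require appreciable lysis. Calcium depletion restricts growth but leaves the cells largely intact over four hours. Any leakage should give at most a trace on long exposure, far below the pellet signal per cell equivalent, and would not change the reading.

The GST blot should therefore show GST-LcrQ, at roughly 38 kDa, in the pellets of all three expressing strains and essentially none in their supernatants. Vector controls will lack this band, although free GST will appear in their pellets at about 26 kDa if the vector encodes it.

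The YopE blot should show a band at roughly 23 kDa in the pellets and supernatants of all vector controls. In the parent, GST-LcrQ will make it weak or undetectable in both fractions. In ΔyopD and ΔlcrH, pellet YopE will stay near the level of the matching vector control despite the fusion, and YopE should continue to be secreted.

We will compare each strain with its own vector control across the triplicates. Loss of YopE only in the parent, with similar amounts of fusion in all three pellets, will mean that intracellular LcrQ needs both YopD and LcrH to repress YopE synthesis.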